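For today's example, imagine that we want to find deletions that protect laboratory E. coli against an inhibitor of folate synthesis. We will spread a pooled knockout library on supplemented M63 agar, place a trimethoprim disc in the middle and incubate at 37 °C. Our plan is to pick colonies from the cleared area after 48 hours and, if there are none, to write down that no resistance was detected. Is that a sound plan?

It is sound, and it is worth seeing why. There is a class of drugs for which I would stop you. When laboratory E. coli is screened on this medium with sulfacetamide or sulfamethoxazole, resistant colonies are slow to turn up inside the zone. Those plates are given a week, and an empty zone on the second day is inconclusive.

Now look at what is on our disc. It is trimethoprim. It acts on the same pathway as the sulfonamides, but it does not share their delay. Under these conditions its resistant colonies appear by 48 hours, as they do for the common beta-lactams, quinolones and aminoglycosides. We know that from working with the drug, and so we have no need to guess from its target.

So we run the ordinary procedure. First, spread the library evenly, using the same cell density on every plate. Second, spread the parent strain alone on matching plates, so that we can see what grows without any library mutation. Third, put the same dose of trimethoprim at the center of each plate and incubate everything at 37 °C.

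Fourth, at 48 hours, mark the edge of each zone and count the colonies within it, comparing the library with the parent. Fifth, pick the candidates, streak them to single colonies on drug-free agar and identify their deletions. Sixth, put each purified candidate through the same disc assay next to the parent, and read that at 48 hours too.

And what if the lawn grows well but the library zones are empty? Then we have our answer for this pool under these conditions. Five more days would only tie up the incubator. Write "no resistance detected" on day two, clear the shelf and go on to the next drug.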